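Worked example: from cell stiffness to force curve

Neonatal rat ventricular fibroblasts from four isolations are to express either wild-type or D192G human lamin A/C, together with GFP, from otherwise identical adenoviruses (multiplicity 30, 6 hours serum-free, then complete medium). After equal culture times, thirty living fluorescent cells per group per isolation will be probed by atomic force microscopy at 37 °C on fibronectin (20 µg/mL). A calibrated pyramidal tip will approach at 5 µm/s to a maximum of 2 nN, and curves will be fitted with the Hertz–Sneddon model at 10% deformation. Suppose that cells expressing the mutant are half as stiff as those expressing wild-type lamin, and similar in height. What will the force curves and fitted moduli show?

For a pyramidal tip, the model gives F = CEδ², where F is force, E is Young's modulus, δ is indentation, and C depends on tip angle and Poisson's ratio.

Could adenoviral infection itself alter stiffness? It might, but both groups receive the same vector backbone, dose, GFP and culture time, and only fluorescent cells are probed. Any such effect is shared and does not explain a twofold difference between them.

Similar heights mean that 10% deformation corresponds to similar depths, with a similarly small substrate contribution. At a fixed depth, halving E halves the force. At a fixed force, depth varies as 1/√E, so halving E multiplies it by √2.

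Both curves will therefore be flat before contact and rise roughly quadratically afterwards. **The mutant curves will be shallower, showing half the force at each depth and reaching 2 nN at about 1.4 times the indentation, and their fitted moduli will be about half the wild-type values.**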